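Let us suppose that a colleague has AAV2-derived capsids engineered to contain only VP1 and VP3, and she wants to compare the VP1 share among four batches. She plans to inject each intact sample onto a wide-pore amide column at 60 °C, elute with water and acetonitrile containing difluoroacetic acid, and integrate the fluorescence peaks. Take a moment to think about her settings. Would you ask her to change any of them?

You may be tempted to turn down the oven. With ordinary AAV2 you would be right, because at 60 °C VP1 runs into VP2, loses signal to it, and their apparent ratio is roughly halved. Separating that pair calls for 25 °C. But remember what her particles are made of. They have no VP2 to collect VP1's signal, and heat makes little difference to VP3's share. She should go ahead at 60 °C, divide the VP1 area by the total capsid protein area, and compare her four batches on that apparent share.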